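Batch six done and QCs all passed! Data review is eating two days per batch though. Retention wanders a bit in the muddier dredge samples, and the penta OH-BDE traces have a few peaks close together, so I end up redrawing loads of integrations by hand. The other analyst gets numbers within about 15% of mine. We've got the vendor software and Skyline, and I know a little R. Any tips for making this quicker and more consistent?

I'd move to one shared Skyline template and review only flagged peaks. Agreement within 15% is workable, and common integration rules should tighten it.

1. Anchor identification to your internal standards. Skyline shares boundaries between native and labeled partners, so they track drift together. For other isomers, use retention relative to the nearest standard, because wider windows invite picking the wrong penta peak.

2. Agree on a one-page rule sheet with screenshots. Use a common baseline and a perpendicular drop at the valley for partly resolved peaks, and report consistently unresolved pairs as a sum. Treat standards and samples alike.

3. If you measure 6'-OH-BDE 100, give it its own rule. Both native and labeled forms convert to an isomer eluting slightly earlier on reversed-phase LC, especially with accelerated solvent extraction. Confirm the pair in an extracted spike, locate it from each injection's labeled channel, and sum both peaks in each channel before taking the ratio. Summing may not correct fully, so check native spike recovery.

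4. Export retention times, areas and boundaries to R. Start by flagging relative retention more than 1% from the standards, ion ratios off by over 30%, internal standard areas outside 50 to 150% of the calibration mean, and results near the quantitation limit.

5. Review one compound at a time across the batch, using Skyline's retention time replicate comparison to spot wrong picks. Check all flags plus about 10% of the rest, and log manual changes.

6. If the penta cluster still misbehaves, calculate boundaries in R from each sample's internal standard shift and load them through Skyline's peak boundary import.

Try this on a finished batch first, with both of you independently processing the same ten samples, including the muddiest. If those still need redrawing, dilute them two- to fivefold where sensitivity allows, or add cleanup, since matrix load is probably driving the drift.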